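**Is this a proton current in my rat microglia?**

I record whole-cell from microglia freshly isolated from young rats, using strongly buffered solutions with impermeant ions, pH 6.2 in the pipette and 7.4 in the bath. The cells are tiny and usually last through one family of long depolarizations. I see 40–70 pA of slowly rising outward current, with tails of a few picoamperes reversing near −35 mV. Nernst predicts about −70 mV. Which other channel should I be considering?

**Best answer**

Don't rule out Hv1 yet. With tails that small, even a little leftover leak pulls the apparent reversal toward zero, so a real proton current can fail your test. Identify it by its gating and pharmacology.

From −80 mV, apply a two-second ramp spanning −60 to +150 mV every 10–15 seconds. This activates the channel strongly without lingering at extreme voltages. For every sweep, fit a straight line between −60 and −30 mV, extrapolate it and subtract it. Take what remains near +145 mV, averaged over two or three steady sweeps.

Next, perfuse pH 6.4, 6.2 and 5.7, and return to 7.4. Hv1 current should dwindle and recover, its threshold moving positive by about 40 mV per unit of acidification. Add 200 µM ClGBI at the end, since it washes out slowly, and expect to lose about three quarters. Block only counts alongside the pH response.

These settings come from one mouse tumor model, so confirm that your fitting window is linear and below threshold. If some cells give sizable tails, measure reversal in those.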